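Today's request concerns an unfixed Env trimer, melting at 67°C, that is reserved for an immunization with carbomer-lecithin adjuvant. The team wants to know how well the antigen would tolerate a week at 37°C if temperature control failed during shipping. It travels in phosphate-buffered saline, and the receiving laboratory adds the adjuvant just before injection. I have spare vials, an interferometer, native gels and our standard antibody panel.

The adjuvant's name makes me pause. When unfixed trimer sits in carbomer-lecithin at 37°C, apex and CD4-binding-site signals can both be gone within three days, and I would need to sample within hours. Here, though, the shipping vial contains only protein and saline. The two components never meet during the period I am testing. An ordinary buffer stability study is right, and I expect most binding, roughly nine tenths, to survive the week.

My steps are these:

1. I will aliquot one lot at its shipping concentration into sealed vials of the shipping type, with duplicates for each time point. Reference aliquots will stay under normal storage conditions.
2. I will measure a dilution series of untreated protein and choose a working concentration within the linear range for each antibody that binds it.
3. I will incubate the vials at 37°C and test them on days zero, one, three, five and seven, noting any cloudiness or evaporation.
4. At each point I will measure a quaternary apex antibody, a CD4-binding-site antibody that recognizes both monomer and trimer, and an open-form antibody. Each run will include a buffer blank and a reference aliquot to reveal sensor drift.
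5. For the first two antibodies, I will calculate retention as 100 × blank-corrected response / untreated starting response. I will report the open-form response directly.
6. I will load equal amounts on native gels and look for a weaker trimer band, smearing or aggregates.
7. I will compare the day-seven values with the team's acceptance limit, agreed beforehand, and report both duplicates.

My expectation comes from only a few trimers, so the measurements will decide the answer for this lot. I see no reason to add hourly sampling or cross-link the protein. The report will state that its conclusion applies to antigen shipped in saline.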